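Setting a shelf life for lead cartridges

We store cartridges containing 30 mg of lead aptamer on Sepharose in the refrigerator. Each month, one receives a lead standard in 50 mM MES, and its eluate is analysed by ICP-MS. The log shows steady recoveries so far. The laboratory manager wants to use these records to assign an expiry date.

Normally, steady recovery would justify continued storage, but in MES even DNA that has lost its recognition can retain lead.

1. Condition and load stored cartridges in 5 mM MgCl₂ (pH 6.0, 4 °C), because this suppresses sequence-independent binding.
2. Wash with 5 mL of that cold medium, since shorter washes leave more background.
3. Include cadmium, cobalt and a parallel poly-T cartridge to expose indiscriminate retention.
4. Base expiry on how long competitors are rejected and lead recovery stays near 80%, versus about 10% on poly-T, because that gap reflects recognition.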